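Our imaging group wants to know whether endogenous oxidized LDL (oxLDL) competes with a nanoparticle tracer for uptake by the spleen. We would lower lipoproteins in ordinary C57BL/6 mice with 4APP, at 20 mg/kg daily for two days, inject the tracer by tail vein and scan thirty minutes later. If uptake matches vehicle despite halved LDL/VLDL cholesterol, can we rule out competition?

Your proposed competitor is only one component of what you are lowering. Reducing a mixture need not reduce a component, because its share may increase meanwhile.

Here cholesterol reports the mixture, while scavenger receptors see its oxidized portion. After this treatment, the remaining LDL can carry almost double the oxidation per unit, an unexplained and thinly documented offset that would leave oxLDL near 100% of vehicle. The tracer could meet equal competition in both groups, and you would mistake that for none.

So you can't rule it out using cholesterol. Before booking scans, collect pilot plasma with EDTA and antioxidants and look for a fall in oxLDL per mL, using an E06 antibody assay for oxidized phospholipids. Without one, try drug against vehicle in mice deficient in the oxidase Nox2, to limit oxidation as well. If oxLDL then falls and uptake rises, add back oxidized or native LDL at equal apolipoprotein B. Only the oxidized form should reverse the rise.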